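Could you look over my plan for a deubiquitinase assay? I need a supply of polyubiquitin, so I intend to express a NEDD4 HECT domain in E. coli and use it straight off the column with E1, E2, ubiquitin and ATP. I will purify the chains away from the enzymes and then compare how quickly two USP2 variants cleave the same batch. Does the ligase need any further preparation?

Your ligase is only a tool for making chains, and it is gone before the measurement begins. A ligase from E. coli can carry Ser/Thr phosphate that supports its activity, as SINA2 does. If you were claiming that yours works without phosphorylation, you would need to compare phospho-signal and activity before phosphatase, after it, and after rephosphorylation. But your USP2 comparison does not depend on why the ligase works.

Use it as purified, isolate the chains, check their length and concentration, and give both variants equal aliquots.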